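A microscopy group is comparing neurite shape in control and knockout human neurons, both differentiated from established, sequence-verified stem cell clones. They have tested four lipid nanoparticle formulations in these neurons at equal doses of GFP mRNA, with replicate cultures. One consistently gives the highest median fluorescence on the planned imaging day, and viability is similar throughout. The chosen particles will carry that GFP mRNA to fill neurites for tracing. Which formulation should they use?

Background-subtracted fluorescence is approximately F = a × d, where d is functional delivery of the tested RNA and a is constant for matched cells, timing and instrument settings. Thus F₁/F₂ = d₁/d₂ for that RNA.

This ratio can mislead when particles are reloaded with something different, such as Cas9 mRNA plus guide, because delivery depends on cargo. Here the working cargo is the very transcript that was screened, and fluorescence is the desired outcome. The measured ranking therefore applies directly. The group should use the brightest formulation at the tested dose.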